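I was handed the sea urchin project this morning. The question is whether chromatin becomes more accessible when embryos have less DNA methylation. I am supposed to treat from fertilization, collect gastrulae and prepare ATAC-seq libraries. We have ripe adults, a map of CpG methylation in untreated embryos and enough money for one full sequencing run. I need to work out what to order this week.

Most people would reach for decitabine at a cell culture dose. But cytidine analogs transfer unreliably to invertebrate embryos, and I could end up profiling sick animals with nearly intact methylation. I'll first pilot several drugs against solvent controls, including GSK-3484862 near 5 µM and zebularine at 10, 25, 50 and 100 µM. Neither is assured in urchins, so I'll measure methylation by shallow enzymatic methyl sequencing in three crosses. I'll take the lowest dose that reproducibly demethylates while preserving gastrulation and body plan, then plan replication around that loss, however small.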